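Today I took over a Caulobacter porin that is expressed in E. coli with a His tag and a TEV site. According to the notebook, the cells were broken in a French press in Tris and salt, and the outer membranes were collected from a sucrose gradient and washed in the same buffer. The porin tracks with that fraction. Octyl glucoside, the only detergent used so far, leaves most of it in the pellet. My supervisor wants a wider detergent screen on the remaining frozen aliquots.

Are these aliquots a fair starting material? I would doubt it if the inner membrane had been dissolved away with sarkosyl. That treatment can leave a recombinant porin insoluble in otherwise useful detergents, and I would then want to go back to untreated total membranes. These membranes were separated by density, however, and have seen only buffer and sucrose. There is no pretreatment to blame, so the screen can go ahead as requested.

I will resuspend equal portions in 20 mM Tris-HCl pH 8.0 and 150 mM NaCl with 1% LDAO, 1% SB3-14 or 5% Elugent, keeping octyl glucoside as the reference. They will rotate overnight at 4 °C and spin at 100,000 × g for an hour. Then I will blot equivalent amounts of each supernatant and pellet.

Any promising detergent also gets a small cleavage test, since SB3-14 in particular can stop TEV working. Failure in one detergent says little about folding. I will judge that after purification, by gel filtration and by comparing boiled and unheated samples.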